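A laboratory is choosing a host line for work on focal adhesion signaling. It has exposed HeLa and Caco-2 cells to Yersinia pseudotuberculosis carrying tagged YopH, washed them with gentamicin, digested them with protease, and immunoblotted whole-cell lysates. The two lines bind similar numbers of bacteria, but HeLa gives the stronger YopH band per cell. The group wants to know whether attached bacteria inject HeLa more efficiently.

A protected band arises from all the protein that the protease could not reach. This includes YopH injected from the surface, YopH inside engulfed bacteria, and YopH those bacteria secreted after entry. As simple bookkeeping, the signal per cell is

S = aE + bI,

where E and I are external and internal bacteria per cell, and a and b are their average contributions to protected signal.

The group wants to compare a. Binding assays do not determine I, and cell-associated colony counts estimate only E + I. Two lines can match on that sum while differing severalfold in I. If bI dominates, their bands will differ severalfold even with identical injection. Dividing by E leaves S/E = a + bI/E, which still contains uptake. It follows that I must be observed separately.

1. Because the counts must describe the blotted cells, infect slides with matching medium, dose, and duration. Add a time point before rounding.
2. Because intact membranes exclude antibodies, label external Yersinia first. Then fix, permeabilize, and label all bacteria in another color, also staining the tag and actin. Bacteria lacking the first color are internal.
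3. Estimate E and I from roughly 150 cells per condition over independent experiments. Note any tag clustered around internal bacteria, which suggests secretion after entry.
4. Form the between-line ratios of S, I, and E. An S ratio that follows the I ratio implicates uptake.
5. Because Yop effectors themselves change I, remeasure both signal and counts for each strain or treatment. Plot S against I, and check whether equal uptake brings equal bands.
6. Because YopH inside bacteria cannot reach host substrates, check dephosphorylation of p130Cas. A stronger band with weaker dephosphorylation is a warning.

If I is negligible or similar between lines, different injection remains a reasonable reading. If S follows I, report more cell-associated YopH accompanying more internalization. The equation is not a correction formula, since these data neither reveal how much YopH stays inside bacteria nor exclude a difference in a. The supporting evidence is correlative and comes from another bacterium, so step 5 is the check for Yersinia.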